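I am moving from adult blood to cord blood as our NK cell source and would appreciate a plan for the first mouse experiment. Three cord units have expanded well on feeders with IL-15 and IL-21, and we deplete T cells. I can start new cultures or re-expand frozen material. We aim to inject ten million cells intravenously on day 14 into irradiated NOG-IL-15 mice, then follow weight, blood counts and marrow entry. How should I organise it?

Build your schedule around a cytokine-free rest before injection. It feels safer to support NK cells to the end, but they then enter the mouse activated, releasing interferon-gamma, and weight can drop within a day or two. Some donors provoke severe losses, which could cost you one unit's whole group. Do not count on T-cell depletion, which addresses later graft-versus-host disease.

Start new cultures, because thawed, re-expanded cells engraft less well. Grow more than you need, as numbers may shrink without cytokines.

On day 10, give the mice 0.9 Gy, and verify that this suits your irradiator. Radiation aggravates the reaction, and your strain copes poorly with the 1.5 Gy used for NSG-IL-15 mice. The four-day gap is a working choice that has not been shown to beat a shorter one.

Day 12 matters most. Wash the cells and return them to medium with no IL-15, IL-21 or other cytokine. Treat all three units identically.

On day 14, count viable cells again and stain them beside an aliquot kept in cytokines. Look for reduced CD69 with CD16, NKp46, NKG2D and CD38 still present.

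Take weights before irradiation, on injection day and daily from then on, examining each unit's recipients closely at 24–48 hours. Measure human CD45-positive, CD56-positive cells in blood every week. Expanded cells usually peak in one to two weeks and remain for about four, with large differences between donors.

The evidence is slim, results elsewhere are inconsistent, and cord cells may behave differently. Run a small pilot of each unit alongside irradiated mice given no cells. You want stable weights and no detectable human interferon-gamma in plasma. If the cells still cause loss, move towards four days of rest as long as they stay viable.

Resting should preserve blood and spleen engraftment, but its effect on marrow entry is unsettled, so include a closely monitored unrested group. Revalidate everything if you switch to hosts without human IL-15.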